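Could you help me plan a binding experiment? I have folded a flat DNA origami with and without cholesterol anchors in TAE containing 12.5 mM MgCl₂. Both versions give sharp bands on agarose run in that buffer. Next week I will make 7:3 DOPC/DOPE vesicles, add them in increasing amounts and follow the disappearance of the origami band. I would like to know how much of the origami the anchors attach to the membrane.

The most important change is to leave magnesium out of the origami sample, vesicles, gel and running buffer. It bridges DNA to zwitterionic headgroups, so your current conditions could credit cholesterol with binding that needs no anchor. Adding NaCl to the incubation is unreliable, because sodium disperses in the wells while magnesium from the running buffer can restore adsorption.

1. Transfer both origami versions into 50 mM HEPES, 500 mM NaCl, pH 7.6. Wash five times with 400 µL in a prerinsed 100 kDa centrifugal filter, spinning at 1,500 × g for about two minutes each time. Dilution alone can leave millimolar magnesium.
2. Verify folding by atomic force or electron microscopy. Concentrated sodium can keep origami intact. If yours deteriorates, raise the NaCl, and only then try the least magnesium that preserves it, rechecking anchor-free binding after each change.
3. Make the vesicles in the same HEPES and NaCl buffer.
4. Combine a fixed origami concentration, initially 2–5 nM, with 0, 10, 25, 50, 250 and 500 µM lipid. Include anchor-free origami at 0 and 500 µM. Start with an hour at room temperature, and wait longer if binding is still rising.
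5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE, at about 65 V for 90 minutes in an ice-water bath.
6. Compute the bound fraction as 1 − I/I₀, where I is the free-band intensity with lipid and I₀ is that without.

Accept the curve only if the anchor-free band stays unshifted at 500 µM and the anchored version gives a defined band that shifts progressively. The evidence for this approach is qualitative and other labs' findings are mixed, so gauge the artifact yourself by repeating the anchor-free pair with 10 mM MgCl₂ in the sample, gel and tank. Describe any shift as association, since insertion requires dye influx or current recordings.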